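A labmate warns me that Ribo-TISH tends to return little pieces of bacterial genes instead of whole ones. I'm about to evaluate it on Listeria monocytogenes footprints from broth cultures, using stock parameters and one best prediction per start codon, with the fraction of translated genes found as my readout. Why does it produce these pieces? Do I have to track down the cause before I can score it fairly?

The truncation is real in Listeria, but its cause is unsettled. Bacterial footprints often have weak three-nucleotide periodicity, which may contribute. The caller's configuration and the filtering of its output could also be responsible. You can score it fairly whichever is true.

What you must prevent is a piece earning credit for a whole gene. Accepting any overlap allows that because it ignores length. So does accepting a common stop codon, which even the tiniest in-frame internal ORF has.

Require one same-strand prediction to span at least 70% of the gene, with at least 70% of the prediction inside that gene. In `bedtools intersect`, use `-u -s -f 0.7 -r`, with translated coding regions as `-a` and predictions as `-b`. Divide the matches by the number of translated genes.

Then rescore at 1% and 90%. Expect sensitivity at 1% to be about ten times that at 70%. Browse genes that pass only at 1% to distinguish nested pieces from neighboring or overlong calls, and report the 70% value as recovery.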